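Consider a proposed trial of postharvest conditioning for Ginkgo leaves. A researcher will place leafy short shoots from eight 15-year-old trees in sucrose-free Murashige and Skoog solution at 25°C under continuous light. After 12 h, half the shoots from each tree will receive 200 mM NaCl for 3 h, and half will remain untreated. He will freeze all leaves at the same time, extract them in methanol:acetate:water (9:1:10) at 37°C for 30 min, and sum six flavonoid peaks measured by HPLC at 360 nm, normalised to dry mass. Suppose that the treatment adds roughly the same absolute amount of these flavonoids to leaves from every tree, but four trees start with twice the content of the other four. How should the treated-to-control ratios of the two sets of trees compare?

A leaf on one of these shoots spends 12 h in the light, drawing solution through a cut stem. It has no supplied sugar, but it can photosynthesise and use its reserves, so it should still be responsive when the salt arrives. Cutting and holding are shared with its controls, and simultaneous freezing matches their ages.

Within minutes of salt addition, water becomes harder to draw. The leaf loses some turgor and begins closing its stomata, while ions arrive more gradually. Part of the flavonoid response may therefore be osmotic. That affects whether it can be called ion-specific, which would need an iso-osmotic comparison, but it does not alter the stipulated increase. Water loss also cannot concentrate flavonoids expressed per unit dry mass.

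Absorbed salt does add to that dry mass. The solution contains about 12 mg NaCl per mL, so a rough uptake of 1 to 2 mL per gram of dry leaf would add 1 to 2%. This would lower the ratios slightly in both sets and could blur a very small response, but should not reverse their order. Freezing then halts metabolism, and the treated and control leaves undergo the same extraction, so proportional recovery losses largely cancel.

If the low-content trees start at C and treatment adds d, their ratio is 1 + d/C, while that of the high-content trees is 1 + d/(2C). The low-content trees should therefore show the larger ratio, with about twice the percentage increase. For example, adding 2 units to baselines of 10 and 20 gives ratios of 1.20 and 1.10. Reporting each tree's absolute treated-minus-control difference alongside its ratio will show that the two sets gained the same amount.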